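When does cleaning up data remove the thing being measured? Builders of three-dimensional genome models often drop infrequent contacts between chromosomes. These are numerous enough to position whole chromosomes, so the model becomes distorted. The cure is to lower the cutoff gradually and validate against independent measurements.

In single-cell sequencing, analysts may accept a deletion only if every read from that chromosome copy shows it. Misalignment makes many true deletions fail, so it is better to tolerate one dissenting read and control false calls separately. Both strict rules mistake a class of real observations for error.

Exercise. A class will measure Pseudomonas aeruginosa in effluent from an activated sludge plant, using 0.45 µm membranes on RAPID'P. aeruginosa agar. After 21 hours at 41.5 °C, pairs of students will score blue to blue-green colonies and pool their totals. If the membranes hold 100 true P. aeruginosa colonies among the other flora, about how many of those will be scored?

Solution. A single requirement disposes of candidates with no second test, so its mistakes will fall on true cases of the wrong type. The colour range matches the contact cutoff and the demand for unanimous reads. Off-colour P. aeruginosa match the lost contacts and deletions. We should therefore suspect a shortfall, although its size must come from knowledge of the medium.

Most true effluent colonies are brown-tinged, so on the limited evidence available, expect only about ten to be scored. The class total will partly hide this loss, because purely blue or green colonies are mostly other bacteria.

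As with the deletions, loosen the rule and add a separate check. Accept blue, green, brown and intermediate shades, which should capture over 80 of the hundred. Restreak each directly on the same agar and incubate identically. About a quarter of all picks will fail, but very few true ones. Score those that regrow with an accepted colour.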